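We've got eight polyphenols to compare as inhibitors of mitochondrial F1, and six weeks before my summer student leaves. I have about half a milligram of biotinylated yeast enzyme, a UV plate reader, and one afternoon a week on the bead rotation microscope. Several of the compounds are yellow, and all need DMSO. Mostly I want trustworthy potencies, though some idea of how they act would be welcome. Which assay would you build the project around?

I'd build it around a plate ATPase assay with a malachite green phosphate endpoint. Reading at 620 to 650 nm avoids the yellow color, whereas the usual NADH assay suffers from absorbance at 340 nm and from polyphenols inhibiting the coupling enzymes.

Start with 50 mM Tris pH 8, 50 mM KCl, 2 mM MgCl2 and 1 mM ATP. Titrate the enzyme from about 0.1 to 1 nM so that release is linear for ten minutes and consumes under 10% of the ATP, diluting into the range of your standards as needed. You have ample enzyme.

Run ten concentrations in threefold steps from about 200 µM, solubility permitting, with 1% DMSO throughout and a ten minute preincubation. Fit IC50s from three separate days, using resveratrol as a positive control. Include enzyme-free blanks and phosphate spikes for each compound, and read at a fixed time because the acid hydrolyzes ATP. Make dilutions fresh, since polyphenols oxidize, and retest with 0.01% Triton X-100 to expose aggregation, with matching standards.

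Allow one week for setup, three for potencies and two for varying ATP with the best two compounds. Save the microscope for those two, to see whether they lengthen dwells or cause long pauses. If a compound disrupts color development, use the NADH assay, checking the coupling enzymes with an ADP pulse.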